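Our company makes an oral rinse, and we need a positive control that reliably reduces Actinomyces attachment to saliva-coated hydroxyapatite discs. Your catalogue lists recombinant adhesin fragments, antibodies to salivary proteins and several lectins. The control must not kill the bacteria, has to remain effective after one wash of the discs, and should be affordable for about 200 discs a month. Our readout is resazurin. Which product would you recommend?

I'd choose an antibody against salivary acidic proline-rich proteins (PRPs). Actinomyces oris and related strains attach to the pellicle mainly through type 1 fimbriae, which bind PRPs and statherin. An antibody applied to the disc should survive one wash and is unlikely to affect viability or resazurin reduction. Choose an affinity-purified polyclonal if available, and pilot a small pack, since binding does not guarantee blocking.

For the pilot, I would do the following:

- Use azide-free antibody, or exchange the buffer, because preservative carryover can suppress the signal.
- Coat discs with clarified saliva, block with 0.5% BSA, and treat for an hour with 5, 20 or 50 µg/mL antibody.
- Wash once, add about 10⁷ to 10⁸ bacteria per mL for an hour, and rinse.
- Include buffer, matched nonimmune IgG and bacteria-free discs, in triplicate.
- Move discs to fresh wells before adding resazurin, so bacteria on the plastic don't contribute.

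Take the lowest dose giving consistent inhibition over three runs, with 50% as a reasonable target. Confirm once by microscopy that fewer bacteria are attached, and check that the antibody leaves the resazurin signal of a bacterial suspension unchanged.

At 20 µg/mL and 250 µL per disc, 200 discs need 1 mg a month, so price that quantity before committing. Reserving one antibody lot and freezing a single saliva pool will help keep the control steady.

If inhibition is weak, add anti-statherin. If cost is the obstacle, a recombinant type 1 fimbrial adhesin fragment is the next choice, provided it binds PRPs and still blocks after washing. I'd skip the lectins and type 2 fimbrial fragments, which are more relevant to coaggregation and host cell binding than to pellicle attachment.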